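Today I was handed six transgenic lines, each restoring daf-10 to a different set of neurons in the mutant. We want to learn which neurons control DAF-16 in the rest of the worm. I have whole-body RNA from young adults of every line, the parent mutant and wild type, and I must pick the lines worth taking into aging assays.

Rescue is visible only in genes that the mutation changes. Since daf-10 leaves sod-3 and mtl-1 near normal, they would make every line look rescued. I will first confirm that our parent strain lowers repressed targets such as dod-17, dod-24 and T19D12.4, then rank lines by how far that group's mean −ΔΔCt against wild type returns toward zero, scoring sodh-1 separately. DAF-12 also regulates some of these genes, so I will test the mutation in both null backgrounds and credit DAF-16 only where removing daf-16 significantly weakens the repression.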